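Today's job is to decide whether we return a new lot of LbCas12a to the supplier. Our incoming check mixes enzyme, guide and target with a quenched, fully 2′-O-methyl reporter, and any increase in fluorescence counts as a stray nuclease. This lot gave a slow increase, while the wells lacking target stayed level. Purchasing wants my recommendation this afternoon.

Curves like these arise when target switches on LbCas12a and the enzyme itself cuts the reporter. Neither complete 2′-O-methyl nor complete phosphorothioate modification prevents that, so a clean lot could fail our check. I will hold the return and repeat with a reporter made wholly of locked nucleic acid, since partly substituted versions still leak. Published experience is mixed, so I must confirm that it holds its no-target baseline and remains intact on a gel while plain DNA is digested. To look for stray nucleases, I will use plain DNA without target.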